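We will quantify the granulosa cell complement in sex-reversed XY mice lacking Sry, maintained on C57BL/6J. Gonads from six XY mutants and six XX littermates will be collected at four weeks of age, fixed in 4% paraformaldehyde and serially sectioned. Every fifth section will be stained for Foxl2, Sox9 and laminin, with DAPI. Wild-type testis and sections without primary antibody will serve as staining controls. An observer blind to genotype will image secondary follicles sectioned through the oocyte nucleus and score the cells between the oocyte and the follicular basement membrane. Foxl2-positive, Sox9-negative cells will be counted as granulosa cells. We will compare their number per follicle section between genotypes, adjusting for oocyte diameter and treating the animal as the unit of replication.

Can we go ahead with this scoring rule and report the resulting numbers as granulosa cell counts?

The main concern in an XY ovary is whether the supporting cells have kept their ovarian identity, since cells in a granulosa position could have acquired Sertoli features. The proposed rule deals with this directly by requiring Foxl2 and the absence of Sox9. Without Sry, the supporting lineage is expected to follow the ovarian pathway, and I see no good reason for Foxl2 to mark a different cell type inside these follicles. Wild-type testis guards against mistaking a failed Sox9 stain for a true negative, while the XX littermates provide the reference for Foxl2.

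Foxl2 can also appear in ovarian stromal and theca cells, which would matter if whole sections were counted, particularly as XY ovaries may contain proportionally more stroma. Here, however, laminin defines the follicular boundary and only cells inside it are scored. Those other populations lie outside it and should not inflate either group.

XY ovaries are also likely to have fewer oocytes, and their surviving follicles may be at different stages of growth. Fewer follicles would reduce the precision of each animal's estimate, but would not by itself lower the number of cells per follicle section. Restricting the analysis to secondary follicles and adjusting for oocyte diameter makes the comparison reasonably like for like. Sectioning through the oocyte nucleus limits the undercounting caused by grazing cuts, and taking every fifth section makes repeated scoring of one nucleus uncommon. Blind scoring addresses observer expectation, and using the animal as the replicate prevents follicle-rich XX ovaries from supplying spurious statistical power.

The authors can go ahead with the rule as written. Position, follicular structure and the two markers together identify granulosa cells convincingly, and I am confident that the results can be reported as granulosa cell counts per secondary follicle section, which is the measure they propose.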